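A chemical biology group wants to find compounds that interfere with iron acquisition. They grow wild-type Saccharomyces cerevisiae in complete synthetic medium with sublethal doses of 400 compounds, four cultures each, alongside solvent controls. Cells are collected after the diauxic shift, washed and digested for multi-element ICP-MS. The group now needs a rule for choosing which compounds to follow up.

Start from what sets each reading. Iron is essential, so a well-fed cell may hold its total steady despite impaired uptake. Copper, cobalt, manganese and zinc can stay flat too. Ranking by iron can therefore miss active compounds.

An unneeded element may be freer to vary. Yeast does not use molybdenum, and Mo rises, for unknown reasons, under iron limitation. High-affinity iron uptake requires copper, so poor copper supply should look similar, and it can.

The Mo-only pattern rests on one mutant screen, however, and elsewhere Fe or Cu falls. The rule must therefore accept all three signals.

1. Confirm that fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type gain Mo under your protocol.
2. Normalize for biomass and plate, then calculate Z = (treated value − solvent median) / robust standard deviation.
3. Initially keep compounds with Mo Z above 3.5, or Fe or Cu Z below −3.5.

Read high Mo first as possible iron deficiency, and test reversal with iron or copper. Mitochondrial damage, the main alternative, also raises Mo, so look for low K and Mn and test growth on glycerol with and without those supplements.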